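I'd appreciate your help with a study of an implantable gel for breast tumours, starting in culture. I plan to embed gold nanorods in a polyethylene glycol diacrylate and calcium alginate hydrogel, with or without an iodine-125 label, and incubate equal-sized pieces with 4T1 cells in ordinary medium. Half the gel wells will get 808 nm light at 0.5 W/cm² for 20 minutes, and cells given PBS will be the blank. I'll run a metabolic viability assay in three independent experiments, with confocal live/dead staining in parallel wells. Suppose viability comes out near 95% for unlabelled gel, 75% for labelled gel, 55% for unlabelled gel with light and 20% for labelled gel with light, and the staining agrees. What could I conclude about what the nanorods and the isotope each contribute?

The comparison that needs most thought is gel with and without light, because you have no illuminated well lacking nanorods. In principle, the laser could injure cells directly or warm the medium. However, cells, water, PEG and alginate all absorb very weakly at 808 nm. A few millimetres of medium take up less than about 1% of the beam, which I estimate would give roughly 3°C over 20 minutes even with no heat loss, and less in practice. Killing 40% of the cells in that time would need temperatures around the mid-forties or above. Direct light damage on that scale is also unlikely in unpigmented cells at this irradiance. An illuminated nanorod-free gel would document this, but I would not expect it to change the reading.

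Labelling might also alter the heating, since iodide binds gold and can reshape rods. Radiolabelling normally adds very little iodine by mass, though, so a large change is unlikely unless you use substantial carrier iodide or harsh oxidant. Matching temperature traces for the two gels would settle it.

You could therefore conclude that the unlit nanorod gel is well tolerated, that the isotope reduces viability by about 21% relative to that gel, and that nanorod heating reduces it by about 42%. The agreeing stain supports actual cell death as well as reduced metabolism. If the two treatments acted independently, you would expect 95% × (75/95) × (55/95), or about 43% viability. Your 20% is roughly half that, so both contribute, heating contributes more at these settings, and the combination exceeds independent action. That is consistent with heat sensitising the cells to radiation, although establishing the mechanism or formal synergy would take dose series, ideally with clonogenic survival.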